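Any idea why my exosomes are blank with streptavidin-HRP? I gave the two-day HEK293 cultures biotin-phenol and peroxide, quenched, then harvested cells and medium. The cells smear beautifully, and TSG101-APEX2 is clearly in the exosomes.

My best bet is labelling on the dish. Nearly all those exosomes were released before your pulse, and vesicles in medium can stay blank even with APEX2 inside. Dilution is the suspected cause, though serum catalase and pyruvate also consume peroxide. Concentrating afterwards won't help.

I'd pellet first, then label. Clear fresh, untreated conditioned medium (EV-depleted serum) at 300 g for 10 minutes and 2,000 g for 20, ultrafilter tenfold, and polymer-precipitate. Without disturbing the pellet, add 500 µM biotin-phenol in azide-free PBS for 30 minutes, then 1 mM peroxide for one minute. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA with quenchers. Carry a no-peroxide pellet through the blot and any pulldown, since polymer brings down contaminants. A concentrated suspension may also work, but check it against a pellet and remove free biotin-phenol by size exclusion.

If that's blank too, test intact and detergent-treated vesicles with Amplex Red and peroxide. Activity only with detergent suggests poor access, so try 1 to 2.5 mM biotin-phenol. No activity in either suggests inactive APEX2, so give the producer cells about 5 µM hemin overnight. If both are active, load more and expose the blot away from the bright cell lanes.

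If you want to capture what TSG101 meets during exosome formation, label the cells, quench briefly without azide, wash, and collect in fresh EV-depleted medium for 4 to 24 hours. Expect a weak signal, so pool dishes and enrich on streptavidin beads. Check viability too, since labelled debris can pass for exosomes.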